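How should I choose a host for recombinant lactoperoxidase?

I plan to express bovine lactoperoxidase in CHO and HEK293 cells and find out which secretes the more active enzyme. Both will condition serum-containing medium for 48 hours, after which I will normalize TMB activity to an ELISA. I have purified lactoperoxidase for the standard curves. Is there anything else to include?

What stands out is that your peroxidase will spend up to two days in culture medium before you measure it. Human myeloperoxidase secreted by HL60 or T47D cells is permanently inactivated there by hydrogen peroxide, serum notwithstanding. An ELISA still counts it, and unequal losses can reorder cell lines. Catalase during growth protects that enzyme. Whether this carries over to lactoperoxidase needs testing.

Grow each host with and without catalase, initially 0.5 µM, replacing the respective media at 24 hours. At 48 hours, add 50 nM catalase to all collections. Capture with anti-lactoperoxidase antibody and wash before TMB, since catalase eats the assay's peroxide. Measure antigen in other wells. Include catalase medium alone and spiked with your standard to expose background or carryover.

If both conditions match purified enzyme in specific activity, keep your normal medium. If both are low, verify the catalase and try more. A rise with catalase shows that it helps without identifying the mechanism. In that case, use it throughout and choose your host from the supplemented cultures.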